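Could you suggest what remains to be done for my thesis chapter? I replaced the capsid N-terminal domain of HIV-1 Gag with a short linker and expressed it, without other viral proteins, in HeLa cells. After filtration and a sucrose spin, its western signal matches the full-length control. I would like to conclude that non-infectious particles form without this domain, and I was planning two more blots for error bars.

Spend that effort on electron microscopy. Gag can sediment convincingly even when it builds no particles, and extra blots would reproduce that error. This is sparsely documented, so test your own construct.

1. Fix mutant, full-length and empty-vector cultures two days after transfection, on separate occasions.
2. Search thin sections for spherical buds and released shells near 100 nm in diameter. Extended dense membrane patches alone suggest defective assembly.
3. If shells are missing, image your pelleted material.

Call the domain unnecessary only once you see particles. Until then, write that their formation remains undetermined.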